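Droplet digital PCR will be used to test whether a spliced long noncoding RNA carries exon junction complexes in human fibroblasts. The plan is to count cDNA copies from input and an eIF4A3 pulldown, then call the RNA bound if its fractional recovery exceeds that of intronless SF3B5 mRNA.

**1. The baseline is a cellular RNA from the same pulldown, so what could go wrong?**

Human intronless RNAs collectively crosslink to eIF4A3 above control levels. Threefold enrichment of SF3B5 would understate the target's enrichment about threefold, however accurately droplets are counted.

**2. Is SF3B5 therefore unusable?**

No, it can look negative, and laboratories' results disagree. Its bias may be trivial here.

**3. What decides the matter?**

Count both RNAs in a matched control IP. Keep SF3B5 if its two recoveries agree. If it is enriched, first try the noncoding RNA's own control recovery as background.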